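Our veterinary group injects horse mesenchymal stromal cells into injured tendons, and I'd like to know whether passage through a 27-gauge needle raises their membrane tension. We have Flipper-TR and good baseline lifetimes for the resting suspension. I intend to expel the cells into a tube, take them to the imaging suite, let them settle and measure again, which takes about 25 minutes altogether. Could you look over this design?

Your cells could relax within those 25 minutes, making the needle look inert. Expel them straight into fixative instead, because lifetime differences in prestained cells can survive paraformaldehyde.

Load the living cells with 1 µM Flipper-TR for 40 minutes at 37 °C. Fix one portion before the needle, one as it emerges, and one ten minutes afterward, adjusting that interval with a time course. Use a final 4% paraformaldehyde for 15 minutes at room temperature and rinse twice. Settle on poly-L-lysine glass and image cell equators at a consistent time after fixation. Fit two exponentials and compare the lifetime carrying most photons across your fixed groups.

This approach has little validation, so test it in horse cells. Put stained cells in full-strength and half-strength PBS and fix them identically while the latter are swollen. The swollen cells should read higher. Otherwise, a negative needle result means nothing, and you should fix sooner or image live. Describe any increase as consistent with higher tension, without converting it to absolute units.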